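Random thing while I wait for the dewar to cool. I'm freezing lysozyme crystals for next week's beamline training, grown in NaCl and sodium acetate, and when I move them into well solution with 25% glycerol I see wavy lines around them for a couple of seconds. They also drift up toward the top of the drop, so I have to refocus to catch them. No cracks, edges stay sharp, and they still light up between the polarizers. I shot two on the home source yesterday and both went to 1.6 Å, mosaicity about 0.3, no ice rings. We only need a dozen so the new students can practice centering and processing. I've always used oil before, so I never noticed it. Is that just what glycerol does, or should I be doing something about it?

That's just what glycerol does, and you don't need to change anything. The wavy lines are schlieren, caused by the refractive index difference as the mother liquor you carried over mixes with the cryoprotectant. That liquor is also lighter than the glycerol solution, so it rises and can carry the crystal up with it. Oil doesn't mix with water, which is why you never saw this before.

Diffraction to 1.6 Å with 0.3 degree mosaicity and no ice is plenty for training, so freeze the dozen the same way. To save some chasing, use a shallower drop or keep each crystal in the loop as you sweep it through.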